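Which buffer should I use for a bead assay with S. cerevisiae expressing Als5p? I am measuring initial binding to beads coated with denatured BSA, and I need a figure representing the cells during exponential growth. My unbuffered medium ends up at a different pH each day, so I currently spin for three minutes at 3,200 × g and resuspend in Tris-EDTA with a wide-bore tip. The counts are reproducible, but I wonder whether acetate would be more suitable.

Put the buffer in the growth medium and drop the spin. Als5p is force-activated, so your harvest can leave binding at one and a half to two times its culture value, even with careful pipetting and no vortexer. Switching to acetate leaves that problem in place.

Regrow in synthetic medium containing 50 mM MOPS at pH 5.5, or use MES, which holds that pH better. Take a disposable aliquot for density. Swirl the flask lightly, transfer 1 mL slowly, and add roughly one bead per ten cells. Always shake for the same time, ten minutes at most, at about 170 rpm, then collect and count as usual.

To see what your old handling contributed, divide binding after spinning and resuspending in the culture's own medium by binding of never-centrifuged cells. Do this in triplicate with at least two cultures. Any exchange you keep should give a ratio of one within your required precision. That includes slower spins or recovery periods, since neither is known to give baseline values.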